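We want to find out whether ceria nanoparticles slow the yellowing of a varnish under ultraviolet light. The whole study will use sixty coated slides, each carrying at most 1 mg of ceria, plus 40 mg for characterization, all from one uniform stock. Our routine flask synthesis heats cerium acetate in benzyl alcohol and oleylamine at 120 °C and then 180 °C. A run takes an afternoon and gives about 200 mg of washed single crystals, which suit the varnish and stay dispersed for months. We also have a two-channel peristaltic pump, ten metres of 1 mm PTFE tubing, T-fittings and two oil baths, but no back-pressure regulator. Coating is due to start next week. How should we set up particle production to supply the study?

Sixty slides at no more than 1 mg each, plus 40 mg for characterization, come to at most 100 mg. One routine flask run gives about 200 mg, so a single afternoon should supply the whole study twice over, with particles already known to suit the varnish. That points straight to one batch.

If I made that batch properly and still regretted it halfway through the study, the likeliest cause would be that the stock held less ceria than I thought. Washed nanocrystals retain oleylamine and perhaps solvent, so their weight overstates the oxide. Yet even if a quarter of the mass were organic, I would have 150 mg of ceria. Organics and handling losses together would have to consume half the yield before I ran short. That seems unlikely with small varnish portions and reasonably economical coating.

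The stock might also change between the first and last slides, but these particles stay dispersed for months and coating starts next week. Variation between runs does not enter, because every slide draws on the same one. An unexpectedly failed synthesis would cost only another afternoon.

The pump and tubing make continuous production possible in principle, but I cannot see what it would buy. Ten metres of 1 mm bore holds only about 8 mL, and I would have to establish residence times for both heating stages. Although the main solvents boil above 180 °C, water and other volatile products could form bubbles without back pressure, and solids could foul the line. I would be spending the remaining week developing potentially different particles to solve a supply problem that the study does not have.

I would run the usual flask synthesis once this week, disperse all the washed product as one stock, and take both the characterization sample and every coating portion from it. Before coating, I would measure its ceria content from the residue of an ashed aliquot, within the characterization allowance, and I would mix the stock before each withdrawal. I am very confident that this will supply the study on time.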